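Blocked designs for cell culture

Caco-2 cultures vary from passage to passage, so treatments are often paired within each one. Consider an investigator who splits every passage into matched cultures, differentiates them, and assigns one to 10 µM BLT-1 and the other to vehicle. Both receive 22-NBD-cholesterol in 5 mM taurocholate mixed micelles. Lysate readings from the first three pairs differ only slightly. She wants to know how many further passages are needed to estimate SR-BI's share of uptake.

The usual approach is to enter the paired differences into a power calculation, but this assumes that the probe reports the receptor's activity. With micelle-fed Caco-2 cells, expect BLT-1 to leave NBD at about the control value while lowering 21-methylpyrenyl-cholesterol uptake by more than 60%. Pairing and replication improve precision, yet neither makes an unresponsive tracer respond. Work in this order.

1. Obtain a carrier-dependent tracer, such as the pyrene analogue or radiolabelled cholesterol. This decision matters most.

2. Confirm its dependence on micelles. Incubate cells for three hours with each fluorescent probe at 5 µM, in lipid mixtures with either 2 or 5 mM taurocholate. These lie near and above the threshold for mixed micelles. Pyrene uptake should climb tenfold or more, whereas NBD may gain less than half, suggesting that it bypasses the carrier. Do not omit the carrier to gain brightness, because even pyrene then enters nonspecifically.

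3. Wash the cultures in buffer with 2 mM taurocholate and dissolve them in 0.5% SDS. Prepare standards in lysate. Excite pyrene at 330 nm and read at 400 nm, using 470 and 530 nm for NBD.

4. Run pilot pairs with both probes. Loss of pyrene signal alone favours specific inhibition. When both signals decline, determine whether the effect survives removal of SR-BI before calling it nonspecific. When neither declines, examine inhibitor activity and receptor expression.

5. Enter the responsive tracer's mean paired difference, and the standard deviation of those differences, into a paired t-test power calculation.

6. Qualify NBD separately if it is to be a passive comparator, using carrier changes, ezetimibe and SR-BI or NPC1L1 knockdown. Ezetimibe at about 50–100 µM can suppress its uptake in Caco-2 cells, and deleting SR-BI can do so in mouse macrophages, although these effects may be off-target or indirect.

Support for the expected sizes is thin, and reports from different groups conflict. Treat the pilot as your test of them, and repeat it whenever the cells, carrier, inhibitor or label position change.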